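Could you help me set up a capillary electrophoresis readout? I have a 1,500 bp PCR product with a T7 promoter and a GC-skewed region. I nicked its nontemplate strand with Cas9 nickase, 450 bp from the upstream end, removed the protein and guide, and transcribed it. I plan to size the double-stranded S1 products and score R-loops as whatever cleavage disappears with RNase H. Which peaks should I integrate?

That subtraction could come out negative. Your displaced strand has a loose end and may form hairpins, so RNase H can uncover single-stranded template and boost S1 cutting.

Put both enzymes in one reaction, using an S1 level that scarcely affects nicked, untranscribed amplicon. Look for a gained peak near 450 bp and a broad hump at 1,050 bp minus the hybrid length, roughly 850 to 950 bp. This extrapolates from plasmid gels, so compare unnicked, untranscribed and single-enzyme traces. Verify hybrid removal independently through loss of an S9.6 gel supershift.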